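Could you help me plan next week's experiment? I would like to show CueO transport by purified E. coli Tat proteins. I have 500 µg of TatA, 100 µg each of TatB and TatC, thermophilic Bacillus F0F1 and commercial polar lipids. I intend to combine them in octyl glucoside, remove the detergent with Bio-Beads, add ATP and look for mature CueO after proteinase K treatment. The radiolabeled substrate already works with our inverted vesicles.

Get purified E. coli MPIase first. Your mixture lacks enough of this glycolipid and will transport essentially nothing.

Assemble the proteoliposomes as intended, then add donor liposomes at 4:1 by phospholipid. Donors containing 25% MPIase and 25% dioleoylglycerol will leave about 5% of each after fusion. Fuse through three freeze-thaw-sonication rounds and extrude through 0.4 µm pores. Prepare a parallel batch with only dioleoylglycerol in the donors to check the requirement yourself.

Measure all protected CueO against input. Cleavage may be absent, so looking only for mature protein could hide success.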